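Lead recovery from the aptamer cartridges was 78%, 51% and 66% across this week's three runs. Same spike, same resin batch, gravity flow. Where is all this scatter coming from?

My best bet is the gravity flow. Small differences in packing, liquid height or trapped air change the contact time, and lead passes through on the faster runs. Three results can't prove that, though, so these are the causes I'd consider, in order.

- Flow may be varying between runs. Use a syringe pump or stopcock to hold about 0.2 mL/min for a bed of a few hundred microlitres. Match the bed heights, degas the buffers and keep the resin wet.
- Loading pH may be shifting. Lead standards come in nitric acid, which can overwhelm a weak buffer, so check the pH after spiking. Spike just before loading, because dilute lead sticks to container walls near neutrality, especially glass.
- Elution or regeneration may be incomplete. Let the eluent soak for five minutes and collect a second portion. If you reuse cartridges with EDTA, rinse with at least ten bed volumes of binding buffer, since leftover EDTA carries the next load straight through.
- The measurement may be drifting. Prepare standards in the eluent, weigh the eluates to get their true volumes, and run a cartridge blank.

If you still have this week's eluates, remeasure them together first. If they now agree, the problem was analytical.

Otherwise, run three cartridges side by side from one spiked solution, two at your fixed slow rate and one deliberately fast. Analyse the load, flow-through, wash and both eluates. Extra lead in the fast cartridge's flow-through confirms contact time, while breakthrough on all three suggests pH, residual EDTA or too little capacity. Lead in the wash means the wash is too long or strong, and lead in the second eluate means you need more eluent. A low total points to wall losses or lead still on the resin.

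If you can't control the flow well, cap the cartridge and rotate the resin with the sample for 30 minutes before draining. Replicates within about five percentage points are a reasonable target.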